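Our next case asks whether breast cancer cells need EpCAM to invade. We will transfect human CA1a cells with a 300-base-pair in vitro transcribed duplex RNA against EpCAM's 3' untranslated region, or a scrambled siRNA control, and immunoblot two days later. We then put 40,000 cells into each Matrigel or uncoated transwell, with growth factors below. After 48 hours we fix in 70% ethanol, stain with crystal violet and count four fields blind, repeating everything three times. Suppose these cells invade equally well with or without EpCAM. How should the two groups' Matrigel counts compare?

I start by imagining what a CA1a cell encounters when the transfection complexes arrive. In the control well, it receives a short siRNA of about 21 base pairs, which largely escapes its antiviral sensors. In the EpCAM well, it receives 300 base pairs of continuous duplex, probably carrying 5' triphosphates from in vitro transcription. No dicing step is described, so to a human cell this looks like a replicating virus.

Within hours, I would expect PKR to phosphorylate eIF2α and slow translation, OAS to activate RNase L, and RIG-I-like receptors to induce interferon, which alerts neighbouring cells too. By day two, many cells are likely to be arrested or dying. The blot may show less EpCAM, but that could partly reflect general shutdown, while a long-lived loading control still looks normal. The survivors are then detached, counted and asked to spend another 48 hours making proteases and crawling through Matrigel. Seeding 40,000 in each group does not make them equally fit, and the controls can keep dividing throughout.

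Could this response be too weak to matter? Some cancer lines have impaired interferon signalling, but PKR and RNase L can act without it, and this duplex is about ten times the length at which PKR activation begins. I would expect a substantial effect. I also wonder about sequence-specific silencing of unintended genes, but that would require a hit on something important to invasion and is a much smaller concern than the antiviral response.

So I expect fewer cells on the Matrigel membranes in the EpCAM duplex group, even though EpCAM is dispensable, falsely suggesting that invasion needs it. Uncoated counts will probably fall too, and dividing by them will not reliably correct the artefact. I would switch to two independent synthetic siRNAs with a matched control, check viability, and test any effect by rescue with EpCAM lacking its 3' untranslated region. An unrelated 300-base-pair duplex should reproduce the false reduction.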